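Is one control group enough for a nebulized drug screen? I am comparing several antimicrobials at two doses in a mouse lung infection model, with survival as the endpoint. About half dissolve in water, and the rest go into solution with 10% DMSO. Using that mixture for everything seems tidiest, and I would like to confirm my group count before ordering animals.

You need two infected shams running together, one for water and one for DMSO, because your soluble drugs should stay in water.

The tidy design works only if DMSO shifts survival equally everywhere. For soluble silver compounds, it seems able to wipe out most of the benefit at high doses, turning the dose response upside down. No drug-free control can detect that. Evidence is scant, and other drug classes need their own check, so build one in.

Give the insoluble drugs the lowest shared DMSO percentage that dissolves their top doses. Then add bridging groups that receive your soluble drugs in that same mixture. Use both doses if possible, and cut the low-dose bridges first if you must economize.

Score every arm as its survival minus that of its own sham. At each dose, the DMSO score minus the water score estimates the interaction. Put a confidence interval on it and test a dose-by-vehicle term in your survival model. If the vehicles differ, or the interval is too wide to tell, keep a separate ranking for each.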